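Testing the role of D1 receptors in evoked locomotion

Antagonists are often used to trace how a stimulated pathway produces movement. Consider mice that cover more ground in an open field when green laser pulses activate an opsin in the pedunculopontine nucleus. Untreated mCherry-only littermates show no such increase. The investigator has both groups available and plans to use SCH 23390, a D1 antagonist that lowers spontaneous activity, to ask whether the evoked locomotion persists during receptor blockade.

Test both groups with antagonist and vehicle under identical illumination. Controls that ignore light when untreated may respond when drugged, making blocked stimulation seem effective. This artefact is sparsely documented and must be measured locally.

Calculate each session's light-on minus baseline distance per minute. Within each treatment, subtract the mCherry mean from the opsin mean. Persistence requires this difference under the antagonist to have a confidence interval above zero. A rise in opsin mice alone is insufficient, while similar rises with a wide interval establish neither dependence nor independence.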